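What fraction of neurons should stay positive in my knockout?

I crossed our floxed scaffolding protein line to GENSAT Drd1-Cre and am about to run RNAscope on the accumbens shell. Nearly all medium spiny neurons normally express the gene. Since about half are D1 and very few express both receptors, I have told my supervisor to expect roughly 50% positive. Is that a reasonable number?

Best answer: Plan also for something nearer a quarter, much of it background. That driver can strip the transcript from most shell D2 neurons along with D1 neurons. Adult receptor overlap doesn't cap the loss, since even brief Cre expression earlier in life deletes permanently. That explanation is unproven, and the evidence involves just one gene, so test yours.

Stain Cre-negative littermates, conditionals and, if possible, germline nulls in one batch, with Drd1 and Drd2 probes. The littermates tell you what normal D2 cells look like. The nulls give you the floor, which can be around one cell in five if a single dot counts.

Ask whether your probe extends into retained exons, and look for truncated RNA by RT-PCR spanning the deletion. Pick brightness and dot cutoffs from controls and nulls, then count blind.

For each cell type, put the positive fractions into (conditional − null) / (control − null). You want about 0 for D1 and 1 for D2. If both are low, you can't call any phenotype D1-specific.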